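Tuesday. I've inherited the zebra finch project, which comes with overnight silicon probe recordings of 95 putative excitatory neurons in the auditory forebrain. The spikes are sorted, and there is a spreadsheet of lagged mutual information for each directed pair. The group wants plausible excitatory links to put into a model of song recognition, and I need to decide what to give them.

Most people would simply take the largest scores. But those can include many pairs where one cell's spike forecasts the other's silence, usually without any synapse. I'll plot score against lagged correlation and keep only the positive branch, which probably matters more than subtracting background coordination.

Before deleting anything, I need to inspect timing, because the wrong lag can flip a real connection's sign. If spikes are precisely timed and delays differ, I'll scan with 1 ms bins and use the sign at each cross-correlation peak. That pairing is unproven, so I'll try it on finch-like simulations.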